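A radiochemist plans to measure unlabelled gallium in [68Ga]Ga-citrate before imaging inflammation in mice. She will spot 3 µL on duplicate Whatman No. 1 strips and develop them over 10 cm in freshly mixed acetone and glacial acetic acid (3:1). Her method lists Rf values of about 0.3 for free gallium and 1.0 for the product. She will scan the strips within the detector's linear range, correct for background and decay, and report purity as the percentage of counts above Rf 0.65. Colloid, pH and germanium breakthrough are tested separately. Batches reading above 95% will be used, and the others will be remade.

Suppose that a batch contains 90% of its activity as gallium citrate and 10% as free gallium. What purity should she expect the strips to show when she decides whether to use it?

The scanner detects gallium-68 decays regardless of which molecule holds the gallium. Free gallium and gallium citrate therefore give the same counts per unit of activity, and the reported purity depends on where each ends up on the paper.

Over a 10 cm run, the listed Rf values put free gallium about 3 cm from the origin and the product at about 10 cm. The dividing line is at 6.5 cm, a clear 3.5 cm from each. A 3 µL spot will spread as it runs, and positrons travel a little before annihilating, but neither effect should carry much signal across that gap. For this batch to pass, more than half of its free gallium would have to be counted on the wrong side.

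Could the solvent carry it there? Gallium can associate with acetate, so what we call free gallium need not travel as a bare ion. However, the Rf of 0.3 is given for this very solvent and already reflects that interaction. Mixing it fresh limits changes in composition from acetone evaporating. If some product instead broke down or trailed during the run, counts would move into the lower region, reducing the apparent purity and making the batch fail more clearly.

Counting could also distort the ratio. Gallium-68 has a half-life of about 68 minutes, so regions scanned later would read slightly low, but she corrects for decay. A saturated detector would undercount the strong product peak, but she stays within the linear range, and background subtraction protects the estimate of the small peak. Colloid and germanium have their own tests, and neither contributes to the batch we have been asked to imagine.

Out of every 10,000 corrected counts, then, about 9,000 should lie above the line and 1,000 below it. Taking the method's Rf values as given, she can confidently expect a purity of about 90%, with small differences between the duplicate strips. That is below her 95% threshold, so she should remake the batch, just as her plan specifies.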